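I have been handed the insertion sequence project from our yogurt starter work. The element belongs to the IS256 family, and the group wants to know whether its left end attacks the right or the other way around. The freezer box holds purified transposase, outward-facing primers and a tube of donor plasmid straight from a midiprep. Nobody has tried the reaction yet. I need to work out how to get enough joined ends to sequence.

I can only read direction from junctions, so first I need a donor on which they will form. My reflex is to pipette the midiprep as it is, but that DNA will be mostly supercoiled. In this family, supercoiling can leave end joining undetectable even when it helps the same enzyme integrate. I would get an empty lane and wrongly suspect the protein.

So my first job is a digest. I will make one cut in the backbone and purify the DNA before any transposase goes in. Both flanks must survive, especially as they supply the spacers I want to read. Linear donor will be my main reaction, at submicromolar protein, with one-end and no-protein controls. Because the precedent is only a single enzyme, I will also run equal supercoiled donor and cut it after stopping.

Then I will amplify, clone the band and sequence a few dozen colonies, expecting many to be something else. A spacer from the left flank means the left end was attacked, and likewise for the right. I may find both.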